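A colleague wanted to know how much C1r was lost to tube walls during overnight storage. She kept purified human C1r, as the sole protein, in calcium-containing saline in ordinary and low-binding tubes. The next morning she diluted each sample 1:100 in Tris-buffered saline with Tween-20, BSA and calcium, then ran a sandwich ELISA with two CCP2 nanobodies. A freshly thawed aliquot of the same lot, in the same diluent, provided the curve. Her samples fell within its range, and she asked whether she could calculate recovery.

In serum, almost all C1r is held with C1s and C1q in the calcium-dependent C1 complex. That assembly probably conceals CCP2 epitopes, so nanobodies that bind purified protein well can miss serum C1r even after a hundredfold dilution. For such samples, the remedy is to dissociate C1 in diluent containing 5 mM EDTA.

Her tubes, however, held C1r as their only protein. With neither C1s nor C1q present, no C1 could form, and the BSA in the diluent does not change that. Samples and standards present the same protein in the same buffer. She has no reason to add EDTA or repeat the plate, and the ordinary calculation is appropriate.

She should subtract the blank, interpolate each well on the standard curve and multiply by 100. Dividing that concentration by the starting concentration gives the fraction recovered from each kind of tube. Provided her replicates agree, she can compare the plastics directly and report the result as recovery of immunoreactive C1r after storage.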